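A substitution made for one purpose can remove a second property that depends on the same residue. In the enzyme AMPK made in bacteria, replacing one cysteine also abolishes a self-phosphorylation that steadies its drug-binding pocket, possibly because oxidation of that cysteine drives the reaction. A working enzyme can then seem unresponsive to drugs.

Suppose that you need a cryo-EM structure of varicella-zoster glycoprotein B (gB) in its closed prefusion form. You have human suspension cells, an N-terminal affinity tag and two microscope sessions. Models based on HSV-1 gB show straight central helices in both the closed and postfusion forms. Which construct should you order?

The customary choice, a helix-breaking proline, would strike a part that both forms use. Like the cysteine replacement, it could cost more than intended, here the closed state itself. In HSV-1 gB, H516P gives an open, primed intermediate, probably for this reason, which is easily mistaken for the resting protein. Suspect the same in varicella-zoster gB, and check as follows.

1. Express full-length mature wild type, without added prolines, and extract it in the detergent mixture DDM/CHS at pH 8. HSV-1 gB treated this way is about 80% closed.
2. Subclassify prefusion-like particles in three dimensions, counting those with straight helices and a sealed apex as closed.
3. If you need uniformity, align the proteins and try the equivalent of S392C/A527C, the disulfide that holds HSV-1 gB closed.
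4. Compare that mutant's map with wild type before trusting it.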